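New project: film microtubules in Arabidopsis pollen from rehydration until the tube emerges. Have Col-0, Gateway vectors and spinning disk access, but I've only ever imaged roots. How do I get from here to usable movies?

I'd use the MAP4 microtubule-binding domain (MBD) with an N-terminal fluorescent tag, driven by LAT52, since 35S barely works in pollen. Tagged tubulins and EB1 tend not to show filaments in Arabidopsis grains, though results vary between labs, so check your own lines early. Allow four to five months, or request a published line.

1. Floral dip Col-0 with LAT52::mCherry-MBD or LAT52::mEGFP-MBD.
2. Screen about twenty T1 plants for clear filaments in hydrated grains and tubes, and normal germination, growth and seed set. Excess MBD can bundle microtubules, so choose a moderate line and compare it with anti-tubulin staining of wild-type pollen.
3. Meanwhile, practise germinating pollen from freshly opened flowers on 10% sucrose, 0.01% boric acid, 5 mM CaCl2, 5 mM KCl, 1 mM MgSO4 and 1.5% low-melting agarose, pH 7.5, at 22°C.
4. To catch rehydration, focus on densely dusted dry pollen in a glass-bottomed dish, start recording, then add an agarose pad and keep it humid. Diffuse signal before hydration is normal.
5. Using a 60x water or silicone objective and low power, take short stacks every minute for two to three hours. Compare germination with unilluminated grains to check for phototoxicity.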